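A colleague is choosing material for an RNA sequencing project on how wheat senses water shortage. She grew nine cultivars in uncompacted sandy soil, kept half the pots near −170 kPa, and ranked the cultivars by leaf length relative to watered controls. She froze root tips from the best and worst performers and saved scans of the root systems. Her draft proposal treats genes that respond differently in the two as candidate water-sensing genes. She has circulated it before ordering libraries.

The proposal needs a control for soil strength before money goes into sequencing. Moderate drying can bring even uncompacted sandy soil close to 1 MPa, and wheat is stunted at 0.75 MPa with abundant water. Both her choice of cultivars and her gene list could therefore reflect mechanical impedance.

She should first measure resistance at both water contents with a 2 mm, 30° cone penetrometer. She should also compare root diameters in her scans at equal nitrate supply, because thickening in dry pots points to impedance.

The most useful addition is a set of sand columns standing in nutrient solution, with the water table 30 cm beneath the surface. About 17 kg on a 14 cm disc gives roughly 0.75 MPa, while foam dummies leave controls near 0.2 MPa. If loading reproduces her relative leaf lengths and cultivar order, impedance is a likely explanation, although the evidence is indirect. Sequencing those roots too would flag genes that respond without water shortage. Otherwise, she should describe her candidates only as responsive to soil drying.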